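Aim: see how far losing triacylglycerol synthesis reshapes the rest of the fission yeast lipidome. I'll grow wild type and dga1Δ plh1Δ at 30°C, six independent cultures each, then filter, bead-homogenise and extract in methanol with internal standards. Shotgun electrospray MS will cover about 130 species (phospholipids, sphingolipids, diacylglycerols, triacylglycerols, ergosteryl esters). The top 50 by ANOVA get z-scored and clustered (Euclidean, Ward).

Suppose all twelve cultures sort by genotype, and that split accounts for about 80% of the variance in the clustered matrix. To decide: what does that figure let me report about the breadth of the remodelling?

Z-scoring gives every species the same variance, so the 80% is simply the average fraction of variance explained by genotype across the 50 species. Their individual fractions must sum to about 40, and none can contribute more than 1, however large its fold change.

Triacylglycerols will nearly vanish in this mutant and could sort the cultures by themselves. Could they also supply the 80%? If 20 of the selected species are triacylglycerols, they contribute at most 20, leaving the other 30 to average at least 67%. Even with 30 triacylglycerols, the other 20 must average at least 50%. For the remainder to be just selected noise, roughly 35 or more would have to be near-perfectly separating triacylglycerols. A 130-species panel spread over these classes is unlikely to hold that many, given the narrow fatty acid repertoire of fission yeast, and the heatmap labels will give the exact count.

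Choosing the top 50 by ANOVA raises the figure, but cannot create one this large. With twelve cultures, an unaffected species has about 9% of its variance explained by genotype by chance, and the best 50 of 130 would average roughly 20%. Selection does mean that the 80% describes those 50 species, and z-scoring means that it measures the consistency of the changes. Their size and direction come from the unscaled amounts.

I can therefore report that losing triacylglycerol synthesis reproducibly shifts a substantial set of lipids beyond triacylglycerols themselves, probably a few dozen of the species measured. I will word the figure as "genotype accounts for about 80% of the standardised variance among the 50 most discriminating of about 130 species", and list those species by class with their fold changes.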